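# Measuring the first-contact effect of a channel antagonist

When you apply a noncompetitive antagonist together with agonist in voltage clamp, you usually expect the first response to shrink, or to stay unchanged if binding is slow. Lotilaner instead enlarges it.

On previously unexposed wild-type Drosophila RDLac receptors in Xenopus oocytes, 100 nM lotilaner with 1 μM GABA raises the first peak by about 30% on average, with wide variation between cells. The second peak falls about 30% below control. Fipronil inhibits from the first pulse, and lotilaner's inactive enantiomer gives no comparable overshoot. Whether the overshoot extends to other concentrations, isoxazolines, receptors or native neurons isn't established, so check before assuming it is absent.

With preincubation, cumulative dosing and 10 μM GABA, lotilaner inhibits with an IC50 near 25 nM, much like fipronil. That IC50 still describes potency under those conditions. Because GABA concentration and dosing also differ, the contrast cannot be assigned to preincubation alone.

The cause isn't established. One guess is that lotilaner first occupies a position that increases current, then migrates to a site that stabilizes the closed channel.

Whatever the cause, measure onset separately from preincubation potency. The extra recordings reveal opposite first-pulse effects in compounds with similar IC50s.

1. Start with unexposed cells and agonist near EC10 or below to limit desensitization. For RDLac, hold at −80 mV and give five 30-second pulses of 1 μM GABA at one-minute intervals. This is working if the last responses are stable and clearly measurable.

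2. Co-apply the drug and agonist for at least two pulses without preincubation, using 100 nM for lotilaner. Read each pulse's peak and its current at 30 seconds against the same cell's fifth baseline pulse.

3. For controls, start with a known open-channel blocker, such as fipronil, and an inactive enantiomer of known chiral purity, each at 100 nM in separate cells. Use wild-type receptors, because fipronil barely changes the first peak on resistant A301S/T350M receptors. The controls are working if the blocker inhibits from the first pulse and the enantiomer averages within about 10% of baseline. A small decline with the enantiomer could reflect desensitization or traces of active drug.

Average each pulse across about ten cells before pooling pulses. If the first peak is unchanged or reduced relative to the inactive control and later peaks are inhibited, treat it as ordinary onset of block under those conditions. If it rises and later peaks are inhibited, analyze the pulses separately and report the first-contact effect alongside the IC50.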